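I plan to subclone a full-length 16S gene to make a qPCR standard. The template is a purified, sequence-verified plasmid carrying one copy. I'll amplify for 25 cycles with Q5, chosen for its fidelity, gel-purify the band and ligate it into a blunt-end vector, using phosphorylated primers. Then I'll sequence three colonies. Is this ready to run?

People often worry that Q5 leaves no A overhangs for cloning, but your blunt-end vector doesn't need them.

Picking an enzyme by fidelity for a 16S PCR does resemble a choice that goes wrong in community surveys. A rating for one type of mistake says little about another, and there an enzyme that seldom inserts a wrong base can still make many chimeras. Those arise when a partly copied strand anneals to a related gene and is completed on it. Surveys therefore need enzymes compared on measured chimera formation.

Your tube holds just one version of the gene. A partial strand that finishes on another plasmid molecule acquires exactly the sequence it would have had anyway. What could spoil your clone is a substituted base, and that is what fidelity measures. Go ahead with Q5 for 25 cycles, sequence the three inserts and keep one that matches.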